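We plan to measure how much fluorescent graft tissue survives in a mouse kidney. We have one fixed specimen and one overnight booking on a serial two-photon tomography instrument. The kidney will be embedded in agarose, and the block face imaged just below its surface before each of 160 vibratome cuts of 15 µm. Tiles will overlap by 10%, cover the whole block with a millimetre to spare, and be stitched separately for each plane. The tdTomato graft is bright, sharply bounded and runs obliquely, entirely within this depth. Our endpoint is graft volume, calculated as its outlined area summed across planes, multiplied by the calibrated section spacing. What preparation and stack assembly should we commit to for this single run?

Your endpoint needs only a correct area in each plane and a correct distance between planes. The graft is bright, sharply bounded and contained within the 2.4 mm you will cut, and each image is taken while that tissue is still attached to the block. That points to ordinary embedding and stacking the planes as acquired.

If that gave the wrong volume, misalignment would be the first suspect, since the planes are stitched separately. But sliding an outline sideways doesn't change its area, so fiducials would add nothing to your measurement. Registering neighbouring planes could artificially straighten the oblique graft, and deformable registration could alter the areas themselves.

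Stitching errors within a plane could matter, but a calibrated stage and 10% overlap should keep them small, and your margin protects against clipping. Obliquity doesn't bias summed areas when many planes cross the graft. Fixation shrinkage means you are reporting fixed volume, whichever way you assemble it.

The more credible failure is mechanical. Fifteen micrometres is thin for a vibratome, and the blade might alternate thick and thin cuts or tug the kidney loose. Uneven cutting is largely forgiven because the stage advance sets the optical spacing, provided the focus stays beneath the roughness. A loosened kidney would be unrecoverable, although bonding it to the agarose makes that unlikely.

I would therefore trim away loose fat, leave the capsule over the graft intact, and embed in about 4.5% oxidised agarose with the usual borohydride crosslinking. Image roughly 30 to 40 µm below the face, starting above the graft, at a power that doesn't saturate its edges. Stitch from stage positions, stack in acquisition order without fiducials or registration between planes, and multiply the summed areas by your calibrated spacing. My one precaution is to cut a spare fixed kidney, identically embedded, at 15 µm beforehand to settle blade speed. I am very confident about the assembly, and fairly confident that the cutting will hold through the night.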